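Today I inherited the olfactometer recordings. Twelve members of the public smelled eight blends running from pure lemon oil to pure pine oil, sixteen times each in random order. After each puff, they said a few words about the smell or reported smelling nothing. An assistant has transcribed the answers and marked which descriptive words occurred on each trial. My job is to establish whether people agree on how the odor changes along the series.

These people supplied their own words, so nothing makes their vocabularies line up. Someone going from "sherbet" to "forest" may be tracking the same transition as someone going from "zesty" to "cleaner." Correlating word frequencies would miss it. Subtracting word baselines would also fail, since the two transitions would still involve separate columns. Distances between blends, computed within a speaker, do not depend on which words carry the change.

I will drop the trials with no smell and build a blend-by-word table for each speaker, holding the proportion of trials on which each word occurred. On each table I will run principal component analysis, centered but not standardized, retaining 95% of the variance. That consolidates words used together and should barely alter the distances.

The essential step is to take the Euclidean distance between every two blends' component scores. I will divide each matrix by its maximum so that I can plot a fair group average, then extract the 28 entries above the diagonal. Agreement is the mean Pearson correlation between these lists over all pairs of speakers. The word-level correlation goes alongside to describe vocabulary overlap.

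Because pairs share speakers, I will get the confidence interval by jackknifing, omitting one speaker at a time. For chance agreement, I will repeatedly shuffle each speaker's blend labels, moving rows and columns together. To gauge noise, I will correlate distances from random halves of each speaker's trials and estimate reliability as 2r/(1+r).

I also need to inspect the matrices. One boundary between lemon and pine could generate high agreement alone, so I will recalculate within clusters. Regressing distances on differences in blend ratio and delivered concentration will help show whether mere strength explains them.

None of this proves that people smell identical things. The approach has had little validation, so I will suggest collecting direct ratings of how different the blends smell and comparing those with my distances.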